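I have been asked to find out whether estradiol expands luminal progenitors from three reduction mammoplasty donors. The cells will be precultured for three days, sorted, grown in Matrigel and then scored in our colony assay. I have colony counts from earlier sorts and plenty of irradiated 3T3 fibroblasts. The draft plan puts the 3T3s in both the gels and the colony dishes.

The decision that matters most is what goes into the gels. Irradiated fibroblasts can nearly double progenitor frequency by themselves. With my vehicle baseline that high, a roughly twofold hormone effect could shrink to a gain of a tenth or so. Densely seeded progenitors can hold their frequency alone for two weeks, so I will save the 3T3s for the readout.

1. I will measure the colony frequency of each sorted input, meaning colonies divided by epithelial cells plated.
2. In a 96-well plate, I will polymerize 50 µL of phenol red-free, growth factor-reduced Matrigel per well and seed 50,000 progenitors alone.
3. They will get seven days in phenol red-free SF7 with 100 µg/mL bovine pituitary extract.
4. For seven more days, without extract, they will get ethanol vehicle, 10 nM estradiol, estradiol plus 500 nM fulvestrant, or fulvestrant alone. Feeding every two to three days seems reasonable, though it is untested.
5. I will dissociate the gels, count viable cells and run identical colony assays on feeders.

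Frequency is not yield, so I also need absolute expansion: (final frequency × cells recovered) / (input frequency × cells seeded).

Vehicle well above input would suggest background stimulation. Fulvestrant should erase the estradiol gain. A drop below vehicle could mean residual estrogen in the Matrigel, so I would look at fulvestrant alone and at viability.

Spare established gels will get 48 hours in phenol red-free medium with 5% charcoal-stripped serum, then 24 hours of estradiol or vehicle. I will measure PGR, GREB1, H19 and ESR1 together, and perhaps sample treatment day seven too. PGR usually rises, but flat PGR and TFF1 alone would not make me discard a culture.

The evidence is thin, labs disagree, and density may explain part of the feeder effect. I will check by repeating the arms with 200,000 feeders per well at the same epithelial density.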